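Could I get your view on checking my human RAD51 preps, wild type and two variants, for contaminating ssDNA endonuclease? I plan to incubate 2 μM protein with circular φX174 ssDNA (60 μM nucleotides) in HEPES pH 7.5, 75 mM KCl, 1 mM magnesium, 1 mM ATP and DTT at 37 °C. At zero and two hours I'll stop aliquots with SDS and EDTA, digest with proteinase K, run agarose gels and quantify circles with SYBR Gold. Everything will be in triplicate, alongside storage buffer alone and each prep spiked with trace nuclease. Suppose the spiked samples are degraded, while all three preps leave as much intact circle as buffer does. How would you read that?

My first concern is that RAD51 coats ssDNA and could shield it from the very contaminant being sought. At about three nucleotides per monomer, though, 2 μM protein covers roughly 6 μM of the 60 μM nucleotides, leaving around nine tenths exposed. Degradation after spiking each prep also argues against protection, or against an inhibitor arriving with the protein.

ATP binds magnesium as well as supporting filament formation. With both at 1 mM, I roughly estimate 0.2 to 0.3 mM free magnesium, which is below the optimum for many nucleases. That gives me pause, since an unknown contaminant need not share the spike's requirements. Even so, the metal is not exhausted, a trace of nuclease works in this exact mixture, and the assay is sensitive: one cut anywhere in about 5,400 nucleotides over two hours destroys a circle. The same reasoning applies to inhibition by KCl or DTT. These define the conditions the result covers without invalidating it.

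Then I consider the workup. Bound RAD51 could shift DNA or hold it in the wells, but SDS and proteinase K remove it, while EDTA and SDS should prevent cutting during digestion. The zero-time and buffer samples would reveal handling losses. SYBR Gold stains fragments too, but you are quantifying the circle band, and the spikes show that its loss is visible. Circles would miss a strict exonuclease, which lies outside your question.

I would read this as no detectable ssDNA endonuclease in any of the three preps at this protein concentration, in this buffer, over two hours. I am fairly confident that the risk of meaningful hidden activity under those conditions is low, and I would go ahead as planned.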